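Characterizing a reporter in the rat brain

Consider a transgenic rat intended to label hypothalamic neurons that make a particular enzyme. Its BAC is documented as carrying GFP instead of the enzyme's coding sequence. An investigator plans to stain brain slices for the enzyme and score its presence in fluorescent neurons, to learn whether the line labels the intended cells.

Colocalization is informative only if the antibody ignores the reporter. In mouse retina, a nominal replacement can retain native residues and yield an antibody-reactive GFP fusion, so check the rat likewise. Sequence the junction from the 5′ untranslated region into GFP, compare retained residues with the immunogen, and stain both genotypes together without anti-GFP. In the interim, score an independent cell-type marker against enzyme in nontransgenics and GFP in age-matched transgenics, which tests population agreement only. Accept ordinary co-staining once the reporter lacks the antibody's epitopes and staining matches the nontransgenic pattern.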